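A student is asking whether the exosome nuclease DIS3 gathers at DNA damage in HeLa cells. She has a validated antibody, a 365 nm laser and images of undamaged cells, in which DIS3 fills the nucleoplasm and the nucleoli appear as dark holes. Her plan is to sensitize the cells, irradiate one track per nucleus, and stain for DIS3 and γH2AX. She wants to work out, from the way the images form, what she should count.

Begin with what a pixel on the track contains. Its brightness is the sum of background, protein that was already there, and protein recruited by damage. A stripe is visible when the recruited part stands out from its surroundings. That requires a supply of protein able to reach the track and an exposure suited to the nucleoplasm.

Both requirements can fail for a mainly nucleolar protein such as EXOSC10. Bright nucleoli dominate the image and probably hold back much of the supply, so real recruitment gets scored as absent. In that case, an hour of 40 nM actinomycin D before irradiation preferentially inhibits RNA polymerase I and releases the protein.

Her DIS3, however, already fills the nucleoplasm, and the nucleoli are dark. There is no dominant nucleolar pool to release. The drug would only add DNA intercalation and nucleolar stress, so her ordinary plan is right. Its steps follow from what the measurement needs.

1. The light must produce breaks, so she sensitizes the DNA overnight with 10 µM BrdU.
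2. Protein needs time to accumulate, so she irradiates at constant settings and fixes after a set interval. Thirty minutes is a reasonable start, with earlier times added if arrival matters.
3. A missing stripe means something only where damage occurred, so she co-stains for γH2AX and finds the tracks in that channel.
4. Some DIS3 lies on any line through the nucleus, so she calls a track positive only when it is brighter than the adjacent nucleoplasm. Unirradiated cells show how uneven the normal staining is.
5. Cells and preparations vary, so she scores 20–30 cells per preparation in three experiments.

The quantity to report for each experiment is therefore:

Recruitment (%) = 100 × (γH2AX stripes enriched for DIS3) / (all γH2AX stripes scored).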